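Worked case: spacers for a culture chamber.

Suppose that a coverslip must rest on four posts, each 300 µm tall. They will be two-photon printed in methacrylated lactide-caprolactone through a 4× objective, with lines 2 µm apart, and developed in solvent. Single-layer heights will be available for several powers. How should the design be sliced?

The available measurements describe isolated pieces, whereas the product is a washed assembly. Such measurements can include material too frail to make a joint. In this resin, the upper and lower margins of each layer are probably only lightly cured. Slicing by layer height therefore gives posts that shrink, distort or vanish, leaving the coverslip low or tilted.

Usable spacing here is only about a fifth of what single layers suggest, and more exposure does not widen it. Find it from stacks. Choose exposures that single layers survive, print 300 µm blocks at spacings of 10–100 µm in 10 µm steps, and develop them. From side views, plot measured height over design height. Take the widest spacing giving sound blocks with a ratio near one, probably about 30 µm, and then increase scan speed.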